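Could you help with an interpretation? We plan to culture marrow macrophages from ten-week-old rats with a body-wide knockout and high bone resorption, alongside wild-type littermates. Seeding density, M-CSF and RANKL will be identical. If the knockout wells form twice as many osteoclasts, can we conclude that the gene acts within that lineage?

Your groups become alike in treatment only at harvest, and cells can keep a state acquired earlier. Some Haemophilus strains started with little heme give erratic RNA in the next medium while still growing normally, probably because their reserves run short.

Your starter culture is the rat, whose altered hormones or stroma might prime precursors and make an outside influence look intrinsic. In mice, body-wide deletion can raise osteoclast formation in culture even when deletion in the dish does nothing detectable. I would suspect the same possibility in rats.

Report only greater osteoclast-forming capacity, since carry-over could explain all of it. To claim more, split wild-type macrophages between gene disruption and a non-targeting control, confirm protein loss, and compare them at submaximal RANKL.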